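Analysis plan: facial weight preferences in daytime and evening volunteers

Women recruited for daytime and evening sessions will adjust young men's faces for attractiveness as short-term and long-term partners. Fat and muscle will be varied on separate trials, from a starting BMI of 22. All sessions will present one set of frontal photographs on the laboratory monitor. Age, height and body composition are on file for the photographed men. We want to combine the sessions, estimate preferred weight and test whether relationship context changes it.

**Pooling.** A combined mean can mislead when it mixes stimulus formats, because two-view 3D faces tend to be set roughly one and a half BMI units heavier than frontal photographs. Every setting here will come from the same photographs, so that problem cannot arise. Differences between similar rater groups are expected to be small. We will pool the sessions as usual, with no offset and no calibration block.

**Stimuli.** We will rank the men on fat and on muscle, each adjusted for age, height and the other component. About ten faces from each extreme will be averaged into high and low prototypes. Each continuum will have fifteen steps covering BMI 18 to 26, calculated as original shape + (desired BMI change / prototype BMI gap) × (high prototype − low prototype). Trial order and the order of relationship contexts will be randomized.

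**Preferred weight.** Each response will be converted to its BMI equivalent. We will average over faces to obtain one value per woman, component and context. For each component, we will then average each woman's two contexts, report the group mean with a 95% confidence interval, and compare it with 22 using a one-sample t test.

**Relationship context.** We will subtract each woman's long-term setting from her short-term setting and test the mean difference against zero, separately for fat and muscle. We expect roughly half a unit more muscle for short-term partners and little change in fat, although the basis for this expectation is limited.

**Response quality.** We will plot trial-level settings. If a mean falls near 22, a cluster around that value will support a real preference, whereas a flat spread will suggest indifference or difficulty seeing the change.

**Reporting.** The pooled estimates will be our primary results. We will describe them as preferences for frontal photographs of young men from this population.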